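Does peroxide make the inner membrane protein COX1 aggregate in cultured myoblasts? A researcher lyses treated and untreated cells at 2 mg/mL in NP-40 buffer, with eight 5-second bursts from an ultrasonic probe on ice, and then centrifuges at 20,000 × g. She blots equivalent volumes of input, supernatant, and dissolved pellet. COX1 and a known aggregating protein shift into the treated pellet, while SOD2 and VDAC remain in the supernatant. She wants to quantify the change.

Write the pellet signal as P = R + L, where R is resistant aggregate and L is loosely held or incompletely extracted protein. With supernatant signal S, the insoluble share is

f = P/(P + S) = (R + L)/(R + L + S).

Interpreting f becomes difficult when a membrane protein has met only mild detergent. In that case L can be large, and an increase in f need not reflect any increase in R.

Here, however, the lysates were sonicated in detergent before the spin, which transfers readily dispersed protein into S. The controls show that extraction worked and that a known aggregate survived it. Taking L as small gives

f ≈ R/(R + S).

The ordinary calculation therefore applies to her existing blots. She should check that P + S matches the input, calculate f for each culture, and report

Δf = f(peroxide) − f(untreated).

Total COX1 belongs in a separate comparison, because abundance may also fall. A reproducibly positive Δf supports the straightforward reading that peroxide causes COX1 to form resistant aggregates.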